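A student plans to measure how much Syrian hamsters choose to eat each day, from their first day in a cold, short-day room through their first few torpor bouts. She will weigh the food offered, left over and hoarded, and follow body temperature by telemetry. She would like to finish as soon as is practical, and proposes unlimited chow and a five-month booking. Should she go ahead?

1. When is such a long wait worth challenging?

It is worth challenging when hibernators are needed quickly and underfeeding is acceptable. In one outbred stock, three weeks of cold and short days followed by stepped rationing brings onset at about one month, against the usual three.

2. Which fact decides this case?

She is measuring voluntary intake. A ration would dictate that quantity, whatever the reason for the earlier onset.

3. What should she do?

She should keep chow unlimited, expect onset at around three months and retain her five-month booking.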